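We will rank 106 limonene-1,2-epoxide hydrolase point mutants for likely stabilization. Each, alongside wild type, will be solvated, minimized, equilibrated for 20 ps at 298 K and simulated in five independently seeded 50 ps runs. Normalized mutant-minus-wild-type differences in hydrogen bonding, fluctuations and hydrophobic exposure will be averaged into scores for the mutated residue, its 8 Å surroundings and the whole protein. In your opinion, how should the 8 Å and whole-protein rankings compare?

The comparison depends on how much signal and noise each region collects. Within 50 ps, side chains adjust and nearby hydrogen bonds and waters rearrange, but loops and larger structural changes are barely sampled. Most of the detectable effect of a substitution will therefore lie close to it.

The main risk is that distant fluctuations swamp that effect. An 8 Å region contains roughly 20 to 40 residues, against about 150 per subunit and 300 in the dimer. Including everything adds little signal but perhaps two to four times the noise in summed quantities, as a rough estimate assuming independent residues. A mutation might gain one hydrogen bond, while the protein's total varies by several between short runs. Five seeds reduce the error only about 2.2-fold, leaving it comparable to the effect you want to rank. Normalization rescales that noise without removing it.

Local scores could also reflect incomplete relaxation of the modelled side chain after only 20 ps. That matters most for bulky buried substitutions, but it affects both rankings and is unlikely to reverse their relative merit.

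I expect the 8 Å ranking to be more reproducible and more useful for enriching stabilizing mutants. The whole-protein ranking should correlate with it only weakly to moderately, agreeing mainly on strongly disruptive substitutions, and most disagreements will reflect sampling noise rather than long-range effects. I would prioritize the local and mutated-residue scores, and give the whole-protein score little weight unless its ranking holds with fresh seeds and its spread exceeds that of wild-type-versus-wild-type comparisons.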